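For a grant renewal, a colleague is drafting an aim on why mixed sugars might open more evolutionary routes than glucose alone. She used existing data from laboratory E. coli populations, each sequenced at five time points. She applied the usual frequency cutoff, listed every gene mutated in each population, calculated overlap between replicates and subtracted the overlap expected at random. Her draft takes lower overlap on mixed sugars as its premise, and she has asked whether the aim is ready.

The premise needs another analysis before an aim can rest on it. Her lists include mutations detected at a single time point. When private to one population, these enlarge the denominator of J = |A∩B| / |A∪B| without adding shared genes. Mixed sugars could therefore appear to offer more routes merely by yielding more fleeting calls. Neither of her safeguards covers this, since a brief spike clears the cutoff and random overlap is tiny.

She should count detections per mutation within each population, then rebuild the gene lists from mutations seen at least twice, fixed or not. The renewal should show the treatment difference for both old and new lists, each tested by permuting population labels. She should also check whether the discarded genes track medium, depth or batch, and whether restoring abundant final-sample newcomers matters.

If the gap fades and the mixed-sugar populations lose more genes, transients probably produced it, and the aim needs rewriting. If it remains, she has better grounds for proposing that lasting changes differ in repeatability.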